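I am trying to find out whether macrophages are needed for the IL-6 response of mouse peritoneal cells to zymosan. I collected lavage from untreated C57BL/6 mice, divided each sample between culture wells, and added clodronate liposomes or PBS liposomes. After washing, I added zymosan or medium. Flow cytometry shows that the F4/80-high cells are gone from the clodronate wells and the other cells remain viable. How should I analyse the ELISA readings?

Compare IL-6 between clodronate and PBS-liposome wells within each donor, after subtracting the matching medium-only values. Average replicate wells and run a paired analysis with the mouse as the unit.

Attribution becomes difficult when liposomes are injected into a living mouse, because they drain into blood and kill Kupffer cells even at low doses. Yours were added after the cells had left the animal, so liver and omental checks are unnecessary. With depletion and bystander viability confirmed, a reduced response supports a macrophage contribution in these cultures.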